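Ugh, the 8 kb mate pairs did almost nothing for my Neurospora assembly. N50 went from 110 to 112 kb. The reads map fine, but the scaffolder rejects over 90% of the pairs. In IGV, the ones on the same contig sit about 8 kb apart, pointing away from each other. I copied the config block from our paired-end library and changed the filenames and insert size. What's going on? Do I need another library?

You shouldn't need another library. Illumina mate pairs normally point outward (RF), and your copied config almost certainly still declares them inward (FR), so the scaffolder rejects them. The 8 kb spacing says the library worked.

1. Change the orientation for this library. In SOAPdenovo, set reverse_seq=1, and in SSPACE, use RF. If your tool only accepts FR, reverse complement both read files and remap, but don't do both fixes.

2. Check the other copied settings. Use the measured insert size and spread, often 10 to 20% of the mean, since a paired-end standard deviation of 50 bp would also reject most pairs. In SOAPdenovo, use asm_flags=2 for scaffolding only, a rank after the paired ends, and pair_num_cutoff=5.

3. Rerun the mapping and scaffolding steps using your existing contigs. The rejected fraction should drop sharply and N50 should rise substantially.

If the gain is still small, run Picard CollectInsertSizeMetrics and MarkDuplicates. An inward peak at a few hundred bases is paired-end contamination, which you can filter out, using NxTrim for Nextera data. Heavy duplication means few independent links, and only then would I consider more sequencing, preferably long reads.

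Expect some breaks to remain at the AT-rich centromeres, which are far too long for 8 kb pairs to span.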